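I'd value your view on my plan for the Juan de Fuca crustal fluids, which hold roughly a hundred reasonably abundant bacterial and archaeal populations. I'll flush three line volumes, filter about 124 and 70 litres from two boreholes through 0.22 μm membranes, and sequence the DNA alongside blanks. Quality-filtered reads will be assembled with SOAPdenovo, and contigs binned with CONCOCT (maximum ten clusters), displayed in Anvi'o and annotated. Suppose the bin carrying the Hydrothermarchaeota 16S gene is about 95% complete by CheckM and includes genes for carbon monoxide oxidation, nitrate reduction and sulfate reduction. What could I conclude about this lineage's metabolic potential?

Attributing these pathways to Hydrothermarchaeota requires that their genes and the 16S gene come from the same organism. Material is unlikely to be limiting: at roughly 10,000 cells per millilitre, 70 to 124 litres contains around a billion cells, or a few micrograms of DNA before losses. Flushing and blanks reasonably address outside contamination.

What runs out is the number of bins. About a hundred populations must fit into at most ten clusters, averaging ten populations per bin if all assemble. At roughly 2 to 3 Mb per genome, that means 20 to 30 Mb per bin, against roughly 2 Mb expected for one such archaeon. Even if only a third assemble well, bins would average about three genomes. CONCOCT cannot exceed its cap, so it will merge populations with similar composition and coverage, and two samples provide little coverage information to separate them. An abundant, distinctive genome could receive its own cluster, but that cannot be assumed.

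The 95% completeness gives no reassurance, because completeness saturates as genomes are pooled. Three genomes, each independently 65% complete, would together supply about 96% of the markers. The revealing figures are CheckM contamination and total bin length. A single misplaced contig can add a pathway, and plausible neighbours such as Archaeoglobi can carry sulfate reduction, nitrate reduction and carbon monoxide dehydrogenase genes.

The bin is therefore most likely a mixture, showing that these genes occur in the community without establishing that Hydrothermarchaeota carries them. The contigs should be rebinned with a cap of several hundred and refined in Anvi'o, aiming for a plausible genome size and contamination below about 5%. Each pathway, and the 16S gene, should then be tied to that genome through coverage, read-pair links and flanking genes. Only pathways that survive can be reported as the lineage's metabolic potential.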